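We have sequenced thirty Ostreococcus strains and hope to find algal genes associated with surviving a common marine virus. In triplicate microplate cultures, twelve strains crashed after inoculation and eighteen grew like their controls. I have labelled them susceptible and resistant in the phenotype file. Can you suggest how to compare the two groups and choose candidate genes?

Check the labels before comparing genomes. Your eighteen survivors may include strains that this virus clears in soft agarose. Pooling them with strains that show no lysis either way could blur an association or change its meaning, and agreement among wells cannot reveal that mixture.

Phenotype all thirty in parallel formats from shared starters and one lysate, at equal light and temperature. Place duplicate 3 µl spots on exponentially growing cells in 0.15% agarose and score them a week later. In liquid, combine 10^6 cells with 10^7 particles per ml and inspect fifteen-day fluorescence curves relative to controls. Follow up discordant strains with a dilution series, in which separate plaques show that the virus propagates.

Now classify strains as lysed in both, on plates only, in liquid only, or in neither. Call the last class "no detected lysis". Run the association separately for plate and liquid lysis, accounting for relatedness, and say which phenotype supports each candidate. Why the formats differ remains unresolved, so a disagreement alone does not establish a resistance mechanism.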